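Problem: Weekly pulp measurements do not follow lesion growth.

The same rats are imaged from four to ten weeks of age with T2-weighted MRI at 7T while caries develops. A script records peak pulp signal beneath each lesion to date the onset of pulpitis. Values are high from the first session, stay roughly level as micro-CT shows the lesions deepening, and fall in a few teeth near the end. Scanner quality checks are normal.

Likely cause: Peak signal cannot date onset. Healthy horns start out bright, and advancing inflammation enlarges the bright region without detectably raising its maximum. A late fall may mark severe inflammation at an exposure and should not be logged as recovery.

Remedy: Match each session to its micro-CT stage, handling sessions before six weeks separately because the apices may be open. Compare consecutive slices with sound teeth of equal age. Record when brightness first extends beyond the normal horn area, and when a dark zone first appears around an exposure. Label the first event "detectable spread," since mild pulpitis may precede it.

To track darkening, divide the maximum in a small pulp region under the lesion by the deep masseter maximum on that slice. An oversized region will pick up bright pulp nearby. Verify on T2 maps that the muscle does not drift with age.

Verification: Spread has only been described qualitatively. Confirm that independent sound teeth trigger neither event, and compare final scans with CD43 and CD68 histology.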